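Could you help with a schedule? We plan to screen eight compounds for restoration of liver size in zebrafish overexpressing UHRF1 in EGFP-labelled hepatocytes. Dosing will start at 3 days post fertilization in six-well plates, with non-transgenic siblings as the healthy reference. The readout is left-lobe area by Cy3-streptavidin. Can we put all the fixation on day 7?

The date matters because your measure of size also depends on the cells' condition. Damaged cells can lose a label as time passes, and then seem not to be there. In fly tissue, prolonged genetic killing followed by recovery leaves dying cells with little stress reporter signal, probably because dying depletes it.

Your label detects the hepatocytes' own biotin. With UHRF1 overexpression, staining is present on day 5 and lost by day 7, probably along with other liver functions, while siblings keep it. Vehicle-treated transgenic livers would look falsely small, and a compound that merely preserved staining would seem to restore growth.

Keep day 7 as the endpoint, but streptavidin alone won't give comparable areas then. Add a day 5 collection, confirm that EGFP survives processing, and trace the same transgenic lobes independently in both colours. Provided they agree, measure the sibling reference by streptavidin and every transgenic, whether given compound or vehicle, by EGFP.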